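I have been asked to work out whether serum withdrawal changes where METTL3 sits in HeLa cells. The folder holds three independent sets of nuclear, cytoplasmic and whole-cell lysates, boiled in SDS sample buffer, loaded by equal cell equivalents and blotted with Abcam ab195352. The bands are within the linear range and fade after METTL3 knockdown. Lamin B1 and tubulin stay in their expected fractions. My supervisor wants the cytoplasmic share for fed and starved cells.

That catalog number would worry me if these were immunofluorescence images. In fixed cells, ab195352 largely misses cytoplasmic METTL3 despite passing knockdown tests, and I would restain with Proteintech 15073-1-AP. But these samples were denatured, and on western blots it detects both pools. The fractions are clean, so I can use the data as they are.

I will subtract local background from each band, calculate cytoplasmic / (cytoplasmic + nuclear) for each preparation, and compare fed with starved cells across the three replicates.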